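How can we tell that a process has finished? In limiting amounts, the enzyme ACF moves certain lopsided nucleosomes, the packing units of chromosomes, to the middle of a DNA fragment. They remain there for hours, probably through slow equilibration, and only much later samples show them travelling onward.

Splice-altering morpholinos set a similar trap in cultured retinal tissue. They do little in the few days that suffice for cell monolayers, then gain effect over weeks, possibly owing partly to slow uptake. Each system can do more than a brief experiment reveals.

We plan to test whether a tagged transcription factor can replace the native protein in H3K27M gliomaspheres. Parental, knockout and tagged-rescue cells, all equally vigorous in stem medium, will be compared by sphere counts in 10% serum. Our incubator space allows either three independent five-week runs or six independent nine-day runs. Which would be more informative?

At nine days, flattened cultures are as unfinished as the centred nucleosome or the newly dosed retina. Even parental cells lose their spheres and pass through weeks of death before any return. A working tagged protein could thus look no better than the knockout, however often the run was repeated.

Choose five weeks. Start each T25 with a million cells, retain floating cells during feeding, and count re-emerging spheres at weeks four to five, allowing that rescue may be partial. Assay protein in spheres and adherent cells separately, because adherent parental cells can lose expression and resemble knockouts.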